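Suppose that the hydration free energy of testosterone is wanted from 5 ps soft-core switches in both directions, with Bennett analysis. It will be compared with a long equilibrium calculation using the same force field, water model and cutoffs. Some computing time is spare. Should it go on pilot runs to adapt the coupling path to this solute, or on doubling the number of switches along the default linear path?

Force-field error can be left aside, because both calculations share it. The important feature is that a large displacement is being forced in very little time. Under such driving, a system clings to its starting arrangement and then yields irreversibly. Repetition samples that loss more thoroughly without making it smaller.

For testosterone, the clinging arrangement is water occupying the steroid's volume. Its late expulsion raises insertion work and separates the forward and negated backward distributions. Doubling the switches does little to bridge a wide separation, so the estimate may still miss the reference.

The time is better spent on the path. Combine the soft cores with enveloping distribution sampling, choosing a negative smoothness parameter s and an offset E that moves. The energy gap ΔU = U_B − U_A is then steered toward E, and the cavity forms earlier.

Obtain the gap's mean μ and standard deviation σ in each equilibrated end state. Put E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Try α = −10 first, and tune it by comparing mean dissipation with a linear pilot. In production, include the offset's motion in the work and add E(1) to the A-to-B estimate.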